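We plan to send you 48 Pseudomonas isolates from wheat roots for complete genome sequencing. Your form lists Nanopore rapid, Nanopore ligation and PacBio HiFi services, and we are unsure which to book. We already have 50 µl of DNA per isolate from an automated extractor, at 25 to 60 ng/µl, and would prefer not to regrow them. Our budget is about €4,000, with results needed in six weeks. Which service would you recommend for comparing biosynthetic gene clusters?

I would book Nanopore ligation with barcoding. It gives good yield and balance from existing DNA, with reads that usually span repetitive NRPS clusters. Aim for 60 to 100× using R10.4.1 and super accuracy basecalling.

Your 1.25 to 3 µg per isolate should suffice without regrowing, provided those concentrations are fluorometric. Check a few for fragment size, ideally mostly above 15 kb, and for purity, since Pseudomonas polysaccharides can carry over.

Rapid is the cheaper fallback, but gives more variable depth and shortens already sheared DNA. If you choose it, tell us your elution buffer, since Qiagen EZ1 buffer may inhibit that preparation and we would first test smaller volumes or a bead cleanup. HiFi is better for certainty about individual frameshifts, but may exceed your €83 per isolate.

Please request a quote confirming price, repeats and six week delivery before shipping, and keep 10 µl of each for follow up.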